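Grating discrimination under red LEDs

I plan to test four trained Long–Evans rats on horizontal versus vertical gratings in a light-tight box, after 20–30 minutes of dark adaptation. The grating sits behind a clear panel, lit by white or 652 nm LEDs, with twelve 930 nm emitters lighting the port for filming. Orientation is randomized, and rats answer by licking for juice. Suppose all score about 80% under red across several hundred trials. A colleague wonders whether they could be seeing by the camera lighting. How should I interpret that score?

A score of 80% over several hundred randomized trials is far above the 50% expected from guessing. The panel excludes touch and the box excludes room light, leaving the question of which source makes the grating visible.

The camera lighting would have to drive photoreceptors strongly enough to support pattern vision. Rat rods and green cones peak near 500–510 nm. Their sensitivity at 652 nm is low but usable with adequate light after dark adaptation, whereas at 930 nm it is many orders of magnitude lower again, roughly a millionfold or more. Twelve emitters cannot plausibly close that gap. Their short-wavelength tail also lies essentially within the infrared, and any faint glow at the source would be far weaker after reflection from the grating. Two-photon infrared vision requires intensities associated with focused lasers, well beyond diffuse camera lighting. Warmth from the emitters would not convey stripe orientation through the panel.

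The score should therefore be read as the rats seeing the grating by the red LEDs, through the long-wavelength sensitivity of their ordinary photopigments. It does not imply red colour vision, but it does mean that this lighting is not darkness for them. A block with only the infrared emitters on would be an easy demonstration for the colleague, and performance should fall to about 50%.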